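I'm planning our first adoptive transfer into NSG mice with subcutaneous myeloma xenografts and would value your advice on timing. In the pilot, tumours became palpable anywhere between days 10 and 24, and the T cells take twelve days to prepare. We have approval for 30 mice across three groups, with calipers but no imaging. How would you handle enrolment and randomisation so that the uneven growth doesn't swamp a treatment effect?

I'd enrol each mouse by tumour size and treat on a rolling basis with cryopreserved T cells. Make one batch before implanting, including control cells, and freeze single-use aliquots. Check killing after thawing, and give every dose the same overnight recovery. That takes the twelve days out of the timing.

Measure three times weekly from day 7, calculating volume as length × width²/2. Enrol at about 50 to 100 mm³ after two successive increases. Randomise in blocks of three as mice qualify, so each group gets early and late growers, mix treatments within cages, and blind whoever measures. Set a cutoff beforehand, say day 35, and exclude non-takers before randomisation. Expect eight or nine per group.

To tighten the spread, inject one harvest of log-phase cells in 50% Matrigel if your protocol allows, keeping it cold and remixing between mice.

Count treatment as day 0 and compare log volumes with a mixed model that accounts for starting size, with time to a fixed volume as a secondary outcome. Watch weight and coat, because xenogeneic GVHD can confound results from about four weeks.

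If the cells must be fresh, prepare two or three staggered batches from one donor and randomise within each. Treating everyone around day 7 is simpler, but tests prevention of outgrowth and needs a near-complete take rate.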